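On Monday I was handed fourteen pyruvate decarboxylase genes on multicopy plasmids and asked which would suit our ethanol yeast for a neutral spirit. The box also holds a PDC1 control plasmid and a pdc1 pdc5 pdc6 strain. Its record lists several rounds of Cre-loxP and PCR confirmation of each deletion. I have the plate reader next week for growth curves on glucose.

The usual approach would be to rank everything against PDC1 in this strain, but that cannot reveal a defect that slows the control too. Marker recycling can rearrange chromosomes despite correct deletion PCRs. I could get fourteen apparent ties from very different enzymes.

So I need the wild-type parent on the first plate, alongside empty vector and PDC1 in the knockout. I'll fit exponential slopes of ln(OD) against time and calculate µ(PDC1 rescue)/µ(wild type). Around a third, with candidates bunched together, would worry me. Around two thirds with a clear spread could be usable. Those are only guides, since plasmid burden and expression matter.

Cas9 is routine here, so I'll start rebuilding in our production strain today. I'll remove PDC5, PDC6 and, because aroma matters, ARO10. THI3 stays. PDC1 goes last, with the cells kept on ethanol and glycerol, and then I'll cure the guide plasmids.

Next I'll repeat the controls and test all fourteen, assaying extracts if they still bunch. Ethanol yield and fusel alcohols could favour a slower grower. I'll also retest the finalists at low copy, where their order may change.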